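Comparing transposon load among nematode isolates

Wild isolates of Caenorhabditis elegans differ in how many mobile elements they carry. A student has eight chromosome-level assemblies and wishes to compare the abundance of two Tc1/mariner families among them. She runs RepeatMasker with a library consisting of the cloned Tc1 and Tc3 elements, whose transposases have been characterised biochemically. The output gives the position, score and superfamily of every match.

Totals of this kind mislead when a library entry has been assigned to a superfamily without transposase evidence, because all its matches inherit the assignment. Such entries need their catalytic domains checked before counting. Both entries here encode established Tc1/mariner transposases, so the student can accept the classifications and count directly. She should filter all eight outputs identically, join fragments belonging to the same insertion, and total the insertions by family and isolate. She then reports these as Tc1 and Tc3 copy numbers, stating the filters used.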